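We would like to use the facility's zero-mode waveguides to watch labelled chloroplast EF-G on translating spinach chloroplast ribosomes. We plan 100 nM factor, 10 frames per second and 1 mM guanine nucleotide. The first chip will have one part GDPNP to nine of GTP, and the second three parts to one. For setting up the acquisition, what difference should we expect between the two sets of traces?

Your chips differ in the balance between two molecules competing for one pocket, only one of which lets the enzyme finish its cycle. That balance obviously affects which is loaded on arrival. If the pocket also exchanges slowly while the enzyme is docked, it affects every later chance to get away, because reloading the dead-end molecule renews the delay.

On the second chip, GDPNP would win more of those chances over GTP. We would therefore expect more long pulses, and suspect that they will last longer too. Settings chosen from the first chip could clip them, and make the two lifetimes look misleadingly alike.

The basis is bacterial EF-G, whose stalls become both more common and several times longer across this range. It appears to escape by replacing GDPNP with GTP while remaining on the ribosome. Your factor needs its own measurement.

For planning only, assume that the lifetime scales with one plus the analog:GTP ratio. That unvalidated guide predicts nearly fourfold longer pulses, and we would allow twice that. We will record for several minutes and aim for bleaching ten times slower than the longest expected dwell. Please add a 1:2 sample and a GTP-only sample, both at 1 mM total. We will fit the slow fraction and lifetime independently for each ratio. An intrinsic lifetime should stay level as the fraction grows, whereas exchange should raise both.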